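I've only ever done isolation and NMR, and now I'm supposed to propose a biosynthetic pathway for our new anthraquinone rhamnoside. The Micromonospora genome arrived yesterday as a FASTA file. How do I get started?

Upload the FASTA to the bacterial antiSMASH web server, with default strictness and KnownClusterBlast switched on. It finds the genes for you and usually returns candidate clusters within hours.

Look for regions labelled T2PKS, since actinomycetes normally build anthraquinones with a type II polyketide synthase. You want two ketosynthase subunits and an acyl carrier protein, with cyclases, oxygenases and ideally a glycosyltransferase nearby. The four rhamnose genes, rmlA to rmlD, often lie elsewhere, so their absence is no objection. If the region touches a contig edge, part of it may be missing.

If several regions match known clusters moderately, provisionally assign the whole molecule to one with a likely rhamnosyltransferase, even if it scores lower, since core similarity reflects ancestry more than product. This clue can mislead, so check that its other enzymes fit your aglycone.

Run each protein through BLASTp against Swiss-Prot and tabulate its closest characterised relative, percent identity and likely role. Then read the papers on the closest known clusters, linked through MIBiG, as templates for your scheme.

Now work backwards from your structure, where your chemistry is the advantage. Remove the sugar and any O-methyl groups, trace the acetate units, and assign enzymes to chain assembly, ketoreduction if needed, cyclisation, quinone formation and glycosylation. A missing carbon often means decarboxylation, and minor congeners in your old fractions may be intermediates.

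Call the pathway proposed, which is normally enough for an isolation paper. Proving it would take a knockout or heterologous expression.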